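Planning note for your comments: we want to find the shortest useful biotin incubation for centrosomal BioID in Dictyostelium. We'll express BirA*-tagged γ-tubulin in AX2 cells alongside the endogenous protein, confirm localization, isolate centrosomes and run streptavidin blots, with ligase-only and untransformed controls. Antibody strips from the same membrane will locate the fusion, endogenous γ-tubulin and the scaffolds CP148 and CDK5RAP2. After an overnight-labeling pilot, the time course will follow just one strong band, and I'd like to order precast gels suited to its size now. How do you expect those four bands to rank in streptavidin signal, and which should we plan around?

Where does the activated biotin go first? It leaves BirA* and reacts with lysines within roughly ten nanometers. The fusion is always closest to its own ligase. Does closest mean brightest? Only if all four proteins accept biotin about equally well, and I was about to assume that without evidence. Signal depends on how much protein is nearby, how close it sits and how readily it takes the label. A poor acceptor could carry a working ligase and stay faint.

Is γ-tubulin such a protein? Nothing in the plan would let me work that out. The answer comes from a small body of experimental evidence on Dictyostelium centrosomes, where it is a poor substrate. Its BirA* fusion labels CDK5RAP2 and CP148 strongly and itself only weakly. Endogenous γ-tubulin is labeled barely or not at all. Why is unsettled, though it may expose few lysines.

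So I expect the two scaffolds on top, in either order, then the fusion, then endogenous γ-tubulin. That is a qualitative ranking, and I wouldn't put ratios on it.

Which gels follow? Both scaffolds are large, so order 3 to 8% Tris-acetate. In the overnight pilot, realign the antibody strips with the streptavidin strip. Clear γ-tubulin antibody bands with little matching biotin signal would mean the protein is present but poorly labeled, as expected. For the time course, follow whichever scaffold band stands more cleanly above the ligase-only and untransformed lanes.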